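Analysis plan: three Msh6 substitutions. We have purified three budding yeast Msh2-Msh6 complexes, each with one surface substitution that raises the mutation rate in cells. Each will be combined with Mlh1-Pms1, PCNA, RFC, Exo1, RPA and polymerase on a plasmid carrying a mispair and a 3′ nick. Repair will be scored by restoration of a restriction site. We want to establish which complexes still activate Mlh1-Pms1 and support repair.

The primary comparison will be each mutant against wild type at both 100 and 140 mM total KCl, because 100 mM alone can completely conceal an activation defect. Showing that repair requires Mlh1-Pms1 does not exclude this.

Total KCl will be calculated at each stage as Σ(stock concentration × added volume)/reaction volume, counting protein storage buffers, and equalized across tubes. Thirty-minute nicking assays, without Exo1, RPA or polymerase, will use the same two totals. If wild type weakens at 140 mM, we will substitute the highest intermediate concentration that preserves its activity. The upper value is provisional, since the evidence for it is narrow.

For each assay and concentration, we will report (mutant − background)/(wild type − background) from at least three experiments. A ratio that declines with rising KCl will be classified as a salt-sensitive defect, even if activity is normal at 100 mM.

Mutants that pass throughout will be described as active under these conditions. Their cellular defects may involve functions that these assays do not require.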